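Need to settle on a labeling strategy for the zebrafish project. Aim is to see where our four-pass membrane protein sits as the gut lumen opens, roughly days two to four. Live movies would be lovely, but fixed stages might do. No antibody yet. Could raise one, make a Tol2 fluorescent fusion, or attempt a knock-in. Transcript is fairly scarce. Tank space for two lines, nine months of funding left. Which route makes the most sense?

I'd make the Tol2 fusion and order an antibody now. Tol2 is your likeliest route to movies within nine months, while the antibody checks endogenous localization without using tanks. A scarce protein may be too dim as a fluorescent knock-in, even if you find a founder in time.

1. In month one, test N- and C-terminal fusions to mNeonGreen or monomeric EGFP with a flexible linker, avoiding any sorting or PDZ-binding motif. Make matching constructs with only a small epitope too, since a bulky tag may hold a membrane protein in the ER or Golgi even when cells look healthy. Use a driver active in the gut by day two, such as cldn15la. Inject about 25 pg each of plasmid and transposase mRNA at the one-cell stage.
2. Image the mosaic larvae at days two to four, favoring dim cells because overexpression can mislocalize membrane proteins. Phalloidin on fixed siblings will outline the lumen. Stain the small-tag larvae at the same stages. If the patterns disagree, provisionally favor the small tag and move the fluorescent protein or settle for fixed stages.
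3. Raise fish carrying the best construct, screen founders at about three months, and keep two independent, low-expressing lines. You can image their F1 embryos immediately, around month five.
4. Meanwhile, have two rabbits immunized against a cytoplasmic tail or the large loop, allowing three to four months. Test on nontransgenic sections, with F0 CRISPR knockouts as negative controls.

A knock-in is better if endogenous levels are essential and your lab already makes them routinely. In that case, start now, give it one tank slot, and use a small tag such as ALFA or 3xHA with amplified staining at fixed stages.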